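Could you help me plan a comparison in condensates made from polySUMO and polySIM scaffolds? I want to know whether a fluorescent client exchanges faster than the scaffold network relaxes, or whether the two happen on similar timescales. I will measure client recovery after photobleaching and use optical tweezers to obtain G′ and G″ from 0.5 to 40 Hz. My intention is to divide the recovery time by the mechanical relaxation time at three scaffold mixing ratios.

Your conclusion depends heavily on the denominator, so settle that first. The usual choice is the inverse of the angular frequency where G′ equals G″. Yet some condensates have a slow relaxation at least five times longer than their fast one, and that choice lands nearer the fast time once the fast-to-slow viscosity ratio tops roughly one to four. If yours are among them, a client that keeps pace with scaffold relaxation would appear to lag behind it.

1. Convert hertz to radians per second and fit both moduli with shared parameters. Define Lᵢ = ηᵢω/(1 + ω²τᵢ²), so that G″ = L₀ + L₁ and G′ = ωτ₀L₀ + ωτ₁L₁. This is the Burgers model, with τ₁ as the slow time. Make the fast component purely viscous if τ₀ is consistent with zero.

2. Fit again with only one component. If that does the job, or a narrowly bounded τ₁ equals the inverse crossover, the usual choice is fine. If two components are plainly better and τ₁ is far longer, use τ₁. Record its uncertainty, τ₀ and η₀/η₁.

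3. See whether τ₁ survives deleting your lowest one or two points and whether 1/τ₁ is inside your angular frequency range. If either check fails, drive the bead more slowly or present the time as an apparent value for that range.

4. Verify η₀ + η₁ by tracking free beads. Disagreement with photobleaching alone is no reason to discard the fit, since recovery in some condensates hardly responds to a viscosity increase of more than tenfold.

5. Hold bleach geometry and droplet size constant across mixing ratios. Separately, vary the spot radius. A recovery time that scales with radius squared reflects transport across the spot and should not be called a binding lifetime.

The slow mechanical time probably reflects scaffold contacts breaking and re-forming. For each mixture, divide client recovery by the time selected in step 2, propagate both errors, and state the spot size beside the ratio.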